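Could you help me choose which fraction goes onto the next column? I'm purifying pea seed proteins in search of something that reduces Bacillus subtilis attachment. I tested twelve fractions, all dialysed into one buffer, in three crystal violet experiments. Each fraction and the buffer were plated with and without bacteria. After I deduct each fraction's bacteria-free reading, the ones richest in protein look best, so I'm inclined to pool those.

Recalculate before pooling, because your ranking may reward dye retention. Protein can stain sterile wells more than it stains cultures, so deducting each fraction's own blank can make inactive fractions look potent.

Subtract only the sterile buffer reading from every culture, then compare each fraction with the buffer culture across experiments. Tabulate each fraction's extra sterile staining separately as interference. How widely this problem occurs is unknown, so check for sterile wells that outstain their cultures.

Advance fractions whose cultures stain consistently below the buffer culture. If none do, examine attached cells microscopically before committing a column.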